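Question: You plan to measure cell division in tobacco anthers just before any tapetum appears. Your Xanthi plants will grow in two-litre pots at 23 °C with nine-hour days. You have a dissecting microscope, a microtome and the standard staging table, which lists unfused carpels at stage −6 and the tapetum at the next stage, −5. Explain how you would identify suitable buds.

Model answer: The table invites us to infer a concealed event from an accessible feature of a different structure. Its rows, however, need not last equally long, and the structures need not advance together. A feature that changes slowly can persist through several rows, so seeing it does not tell us which row another structure has reached.

The accessible feature here is the gap between the carpels, and the concealed event is tapetum formation. Selecting for a gap would admit anthers about a stage older than supposed. Divisions occurring after the tapetum had begun to form would be reported as leading up to it.

Unfused carpels therefore cannot identify the required stage. Under these conditions the inner tapetum is evident at a pistil length of about 0.6 mm, roughly two days before the tips fuse, while the outer tapetum appears around fusion.

I would fix a series of buds, from carpels barely arching to carpels closed, and score both organs in every one. Inner and outer tapetum would get separate entries. I would confirm fusion in sections, since touching tips can retain distinct epidermises, and also use sections to measure pistils shorter than 3 mm. After plotting each feature against pistil length, I would count divisions in the largest buds that lack both layers, expecting to find them below about 0.6 mm.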